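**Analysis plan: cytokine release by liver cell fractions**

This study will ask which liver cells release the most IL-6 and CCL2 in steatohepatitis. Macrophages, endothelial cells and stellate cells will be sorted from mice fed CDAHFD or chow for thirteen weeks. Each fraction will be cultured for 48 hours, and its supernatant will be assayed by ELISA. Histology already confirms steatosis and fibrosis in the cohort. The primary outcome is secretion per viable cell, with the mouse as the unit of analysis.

Bacterial stimulation could masquerade as a diet effect. Asepsis alone is insufficient because CDAHFD tissue may carry bacteria, probably of intestinal origin. For both arms, all buffers from digestion onward will therefore include penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL), with antibiotics continued in culture. Their influence on secretion is unknown.

Before the main harvest, one mouse per arm and a buffer blank will be processed, and the wells monitored daily. Diet-restricted growth will prompt 16S qPCR on liver. Contaminated wells will be excluded and reported by arm. Because antibiotics neither ensure sterility nor remove bacterial products, clear wells will not be assumed unstimulated.

Droplet-rich cells will be retained, since fibrotic CDAHFD livers contain apparent stellate cells with abundant lipid and green autofluorescence. They will be gated against chow and analyzed separately from blue-only cells, and the panel will omit green fluorophores. Given their fragility, secretion will be divided by manual viable counts. Their output will be attributed to stellate cells only if desmin, CD45 and F4/80 co-staining supports that assignment.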